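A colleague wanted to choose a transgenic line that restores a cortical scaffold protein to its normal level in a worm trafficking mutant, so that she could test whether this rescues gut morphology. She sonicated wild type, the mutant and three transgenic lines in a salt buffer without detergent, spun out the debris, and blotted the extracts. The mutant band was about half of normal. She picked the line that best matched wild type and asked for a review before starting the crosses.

Her chosen line matches wild type only in the supernatant. A clearing spin as slow as 1,000 rpm can remove a large, genotype-dependent portion of a cortical protein along with membranes. If the mutant has a normal total but leaves half as much in suspension, her "restored" line could carry about twice the normal amount. The rescue experiment would then be testing overexpression.

She should postpone the crosses and compare all five strains uncleared, boiling about 100 adults in 60 µl of SDS lysis and sample buffer and loading about 25 worms' worth per lane.

She should also repeat her extraction, keeping some input and every pellet. Each pellet must be brought to its supernatant's volume, and both boiled in sample buffer and loaded in equal volumes. Their signals should sum to about the equivalent input, and P/(P + S) gives the pelleted share.

If the mutant's total is low, she should select the line by its total. If only the share has risen, there is no shortage to repair, and she should check homogenization and image the protein against a membrane marker.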